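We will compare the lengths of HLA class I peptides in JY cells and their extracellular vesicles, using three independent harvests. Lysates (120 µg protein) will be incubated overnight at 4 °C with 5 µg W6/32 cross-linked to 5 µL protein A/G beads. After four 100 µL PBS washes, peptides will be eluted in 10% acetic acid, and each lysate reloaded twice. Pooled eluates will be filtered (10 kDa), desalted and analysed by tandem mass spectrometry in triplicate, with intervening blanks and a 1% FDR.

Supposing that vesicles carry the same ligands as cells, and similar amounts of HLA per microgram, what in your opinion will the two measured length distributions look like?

The two distributions should look essentially the same. Each should peak sharply at nine residues, which will make up roughly 60–70% of identifications, with a smaller shoulder of 10- and 11-mers and few 8-mers or peptides longer than 12.

That shape follows from the class I groove, which is closed at both ends. JY's main allotypes, HLA-A*02:01 and HLA-B*07:02, both favour nonamers, and W6/32 captures both. With the same ligands and similar HLA input going through the same procedure, any length bias from filtration, desalting or ionisation will apply equally to cells and vesicles.

The small input does raise the question of whether nonspecific peptides could take over the identifications. They would have to rival the true ligands in number, producing a broad spread of lengths that flattened the nonamer peak. Here, 120 µg corresponds to roughly a million cells, and JY expresses class I abundantly, at something like several hundred thousand to a million molecules per cell. That gives on the order of a picomole of complexes, enough for a sensitive modern instrument to identify hundreds of ligands or more. The 5 µg of antibody, about 33 pmol, is in ample excess, and reloading helps recovery.

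The background has also been scaled down with the sample. Only 5 µL of beads offers little surface for nonspecific binding, and each of the four washes is twenty bead volumes. Cross-linking and the 10 kDa filter keep antibody and other intact proteins out of the analysis, while blanks limit carryover. Since HLA per microgram is similar, neither sample is more starved of signal than the other. Residual contaminants may add a thin tail of longer peptides, but should not shift the peak.

The design is adequate for this comparison, and I would expect overlapping, nonamer-dominated histograms whose differences are about as small as those between harvests.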